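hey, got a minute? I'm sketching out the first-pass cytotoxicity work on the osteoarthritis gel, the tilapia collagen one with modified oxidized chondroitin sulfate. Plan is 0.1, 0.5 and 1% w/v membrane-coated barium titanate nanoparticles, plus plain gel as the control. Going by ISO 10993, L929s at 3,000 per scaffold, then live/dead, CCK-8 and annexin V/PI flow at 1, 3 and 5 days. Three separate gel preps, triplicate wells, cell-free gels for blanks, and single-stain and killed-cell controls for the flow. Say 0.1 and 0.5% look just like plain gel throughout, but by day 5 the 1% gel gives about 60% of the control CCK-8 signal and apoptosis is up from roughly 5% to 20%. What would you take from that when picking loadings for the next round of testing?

The number that jumps out is 60%, because ISO 10993-5 treats viability below 70% of control as a sign of cytotoxic potential. CCK-8 alone could just mean slower growth or lower metabolism, but apoptosis going from 5% to 20% says cells really are dying. Your blanks cover background from the material, and plain gel shares the collagen and oxidized chondroitin sulfate, so the harm tracks with the particle loading. If it holds across the three preps, I'd believe it.

I did wonder about L929s standing in for cartilage cells, since a hardy fibroblast line could tolerate something that chondrocytes don't. For that to change your shortlist, though, they'd have to be hiding a reason to choose differently. Greater sensitivity in chondrocytes would only strengthen the case against 1%. It could bring the ceiling below 0.5%, but you're only choosing what to test next, and you'd have a fivefold lower loading going forward alongside it. The L929s have also shown that they can pick up toxicity from this material and separate the loadings, which is the job of a first pass.

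So I'd drop 1% and take 0.1 and 0.5% forward, with plain gel as the control. Treat 0.5% as the highest loading with no detectable toxicity over five days in this screen, and as your lead if you want as much piezoelectric material as possible. Keep 0.1% as the option with more margin. Toxicity starts to show somewhere between 0.5 and 1%, but I wouldn't spend time narrowing that down unless 0.5% turns out to be too weak functionally.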